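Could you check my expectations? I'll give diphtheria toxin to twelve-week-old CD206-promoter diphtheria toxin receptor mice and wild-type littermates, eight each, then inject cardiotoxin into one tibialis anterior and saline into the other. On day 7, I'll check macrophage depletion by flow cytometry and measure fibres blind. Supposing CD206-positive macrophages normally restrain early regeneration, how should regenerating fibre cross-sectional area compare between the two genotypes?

I start from what the supposition predicts. If CD206-positive macrophages hold back early regeneration, removing them should let myogenic cells differentiate and fuse sooner. On day 7 after cardiotoxin, new centrally nucleated fibres are still growing quickly, so a head start should be visible in their area. Since both genotypes receive diphtheria toxin, its receptor-independent effects are matched.

I wonder whether the treatment could also kill endothelial cells, because CD206 isn't exclusive to macrophages. Its prominent endothelial expression, though, is in liver and spleen sinusoids and some lymphatics, with little in the blood capillaries that supply muscle fibres. To change the answer, enough of those capillaries would have to die to impair perfusion, which seems unlikely. Such damage would also tend to shrink regenerating fibres, so it would be a poor explanation for larger ones.

I also think about replacement. Injury recruits monocytes, and some become CD206-positive over the following days, after a pre-injury dose has cleared. Complete replacement early in repair could narrow the difference. However, the resident population would still be missing at the outset, and your day 7 flow cytometry will show whether depletion lasted. I would count CD206-positive macrophages per milligram of muscle and, if they have rebounded, extend dosing into the repair period. That affects the size of the difference more than its direction.

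I therefore expect larger regenerating fibres in the receptor-bearing mice than in their wild-type littermates, with the distribution of centrally nucleated fibre areas shifted to the right. The saline-injected muscles should have similar fibre sizes in both genotypes and few central nuclei outside the needle track. Together with confirmed depletion, that pattern would support faster early regeneration, though it wouldn't show that the fully healed muscle ends up larger.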